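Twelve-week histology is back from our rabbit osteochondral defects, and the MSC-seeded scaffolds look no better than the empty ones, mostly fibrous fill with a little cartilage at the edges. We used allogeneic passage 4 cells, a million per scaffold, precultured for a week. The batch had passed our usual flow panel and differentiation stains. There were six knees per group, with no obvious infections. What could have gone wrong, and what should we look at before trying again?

My best bet is that the cells were not making enough cartilage at implantation and did not persist. A week is a short preculture, and flow markers and routine stains say little about performance inside a scaffold. If the batch passed on Alcian blue monolayers, revisit those wells or images, because poor cartilage formers can stain strongly inside the cells. Blue cells without blue matrix between them make that pass doubtful, though only 3D culture will settle it. Seed spare scaffolds from that batch and check seeding efficiency, live/dead staining through the centre, GAG per DNA and collagen II at days 1, 7 and 21, alongside pellets.

Poor pellets point to the cells, so try passage 2 or another donor or tissue source. Good pellets with an empty or dead scaffold core call for better seeding or porosity. Viable constructs with little early matrix favour two to three weeks of preculture with 10 ng/mL TGF-β3.

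Rejection comes next, since allogeneic MSCs can provoke immunity. Your existing blocks offer the quickest check. More lymphocytes or macrophages around seeded implants would favour switching to autologous cells, although quiet tissue at twelve weeks cannot exclude earlier rejection.

In the same sections, look for subsidence, cysts and poor bone repair in both groups, which would mean fixing scaffold fit, stiffness or degradation first. The edge cartilage is probably host derived.

Six knees can miss a modest benefit, so score them blind, but mostly fibrous fill needs more than extra animals. Before repeating, run a small two-week pilot with labelled cells to check retention and inflammation.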